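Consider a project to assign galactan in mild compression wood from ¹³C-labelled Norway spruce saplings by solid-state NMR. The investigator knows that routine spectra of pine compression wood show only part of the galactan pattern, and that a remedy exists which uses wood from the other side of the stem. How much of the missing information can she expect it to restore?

In severe compression wood of radiata pine plantlets, at 600 MHz and room temperature, the remedy restores all the shifts of 4-linked and terminal galactose, where INADEQUATE distinguishes about two per residue. It leaves the lines broad and does not measure amounts. For mild compression wood of spruce it is the best bet, but full recovery is not assured.

The procedure uses identical cross-polarisation (CP) proton-driven spin diffusion spectra of compression and opposite wood, with 30 ms mixing. Scaled opposite-wood slices are subtracted at 78.5 and 69.5 ppm. The multiplier is first chosen to cancel cellulose at 89 ppm, and only full galactose patterns that remain fixed when it changes are retained.

With spruce, a short check comes first. She should compare one-dimensional CP spectra with direct-polarisation (DP) spectra recorded at a 2 s recycle delay, using both tissues from one stem. These cannot identify galactan alone, but extra sharp DP lines near 78.5 and 74.5 ppm in compression wood would favour starting with DP INADEQUATE. Unless such lines appear, she should proceed with subtraction.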